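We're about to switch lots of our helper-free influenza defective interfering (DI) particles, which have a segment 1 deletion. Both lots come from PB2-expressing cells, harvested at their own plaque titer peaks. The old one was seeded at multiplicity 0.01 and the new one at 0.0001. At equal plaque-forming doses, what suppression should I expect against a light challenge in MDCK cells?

Most people would fear that the slower culture was collected at the wrong time, but harvesting each at its peak covers that. I'd question using growth as the measure of a different ability. Whatever is needed only for the second can vanish unnoticed, leaving the estimate too high. Neurons offer an example: a signal from two associated fusion proteins persists after cutting a third has abolished release, probably because the pair still binds.

Your unnoticed component is the DI segment, so the new lot's plaque count may promise protection that it cannot deliver.

Expect weaker suppression, possibly by more than tenfold, though evidence on the size is thin. With PB2 coming from the cells, the segment is dispensable, and particles without it probably multiply after very sparse seeding. Before switching, compare deletion-junction RNA relative to segments 5 and 8. Test both lots against a challenge multiplicity of 0.01, reading plaques on non-complementing cells, and switch only if suppression is comparable.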